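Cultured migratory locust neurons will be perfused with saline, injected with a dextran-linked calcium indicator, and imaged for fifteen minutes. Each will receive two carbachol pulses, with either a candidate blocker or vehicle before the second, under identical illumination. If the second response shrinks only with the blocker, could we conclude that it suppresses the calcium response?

Bleaching would not explain that result, since vehicle cells receive the same light.

A shrinking signal can also mean that a reporter is outside its working compartment, where it misses real activity. One NADPH sensor works when purified but, for unknown reasons, fails to reach mitochondria when its linker is long. Locust neurons likewise end up with misplaced reporters, rapidly sequestering and expelling several AM ester dyes, so bulk loading calls for Cal-520 AM and an ionophore check.

Such rapid removal needs a small dye that can cross membranes or be carried across them. Yours is placed directly in the cytosol on a bulky polymer, which keeps it there over this interval. The conclusion would stand.

1. Inject and record as drafted.
2. Divide each cell's second response by its first.
3. Compare those ratios between blocker and vehicle.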